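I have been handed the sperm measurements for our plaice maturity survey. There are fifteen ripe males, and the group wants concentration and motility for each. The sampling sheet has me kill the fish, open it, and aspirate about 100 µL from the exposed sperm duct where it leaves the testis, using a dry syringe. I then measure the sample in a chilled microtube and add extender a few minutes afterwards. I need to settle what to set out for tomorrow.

Milt stripped from small flatfish often comes out mixed with urine, which can start the sperm swimming before anyone is ready to look. In Senegalese sole this is so hard to prevent that the drops are best drawn into a syringe already holding extender. Small volumes and a dry syringe make me think of that, so I should ask where urine could enter my samples.

I cannot see a route. I will be taking milt from the duct beside the testis, upstream of any meeting with the urinary tract. The sperm should sit quietly in seminal fluid while I measure, and I will follow the sheet as written.

That means setting out fifteen dry syringes, labelled microtubes, ice, cold extender, seawater and a counting chamber. I will blot the duct, aspirate, measure and then dilute, writing down total volume over milt volume so that I can correct the counts. For motility, I will activate three separate aliquots per fish and score each at the same interval after adding seawater.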